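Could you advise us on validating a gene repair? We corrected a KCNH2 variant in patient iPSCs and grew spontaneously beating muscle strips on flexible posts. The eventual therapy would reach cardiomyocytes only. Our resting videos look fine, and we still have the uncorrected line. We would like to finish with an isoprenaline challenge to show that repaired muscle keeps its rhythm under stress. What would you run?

Test repaired muscle with unrepaired nerves. The variant can leave sympathetic neurons hyperexcitable, provoking propranolol-resistant irregularity where isoprenaline would steady the beat. Fuse uncorrected sympathetic organoids to some repaired strips and corrected organoids to others. After six weeks, record baseline, give 100 nM atropine to block cholinergic input, and fire the neurons with 30 µM nicotine. Compare the standard deviation of beat intervals during the first 30 seconds, before responses fade. Evidence that mutant nerves disturb healthy muscle is thin, so include uncorrected innervated strips and nerve-free strips as checks.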